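In electron microscopy of acute mouse cortical slices, spine heads come out about a fifth narrower after chemical fixation and dehydration than after high-pressure freezing, while postsynaptic densities (PSDs) show no detectable change in length. A model using raw fixed measurements may therefore get little more than half the head volume that frozen tissue would give, and scaling everything up uniformly would inflate the PSDs. Results differ between labs, so check your own material before correcting it.

1. Run your analysis with raw values, then with head length and diameter multiplied by 1.22 and head volume by 1.81, leaving PSDs unchanged. The volume factor assumes equal scaling in all directions and magnifies any error in the linear one. If your conclusions hold both ways, report raw values and stop.

2. If they change, dissect tissue from several animals in verified isotonic medium. Within minutes, chemically fix half and high-pressure freeze half for freeze-substitution. Measure a few hundred head cross-sectional areas and PSD lengths per half, blind. The distributions will overlap regardless, so calculate each animal's frozen-to-fixed ratios of medians. If ratios cluster tightly around 1, keep raw values. If they shift consistently beyond their scatter, go to step 3. Otherwise, add animals. This shows whether preparation matters, but not why.

3. Find the multiplier k for fixed head areas that minimizes χ² between the fixed and frozen distributions. Multiply head length and diameter by √k, and head volume by the cube of √k. Treat PSDs separately, scaling them only if their own lengths differ. This is a workable way to match frozen tissue, but it isn't established that it makes models more accurate.

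Which preparation is closer to living tissue isn't established. Chemical processing may shrink heads, or freezing may preserve swelling from dissection that fixation reverses. Call neither size native without a live reference.

The difference occurs in layer 2/3 somatosensory cortex from three-week-old mice, with slices immersed in ice-cold 4% paraformaldehyde and 0.5% glutaraldehyde, osmicated, dehydrated and embedded in resin. It isn't established for perfusion-fixed adult tissue, other regions, other fixatives or spine necks. Raw values remain appropriate for PSD lengths in similarly prepared tissue and, by inference, PSD areas. A common multiplier cannot change ranks, ratios or correlations within one preparation, but it isn't established that all heads change proportionally. Heads measured live or after high-pressure freezing should receive no fixation correction.

If your conclusion depends on absolute head size, report it both uncorrected and with your own factors. If you cannot calibrate, report it with head volume at both ×1 and ×1.81.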